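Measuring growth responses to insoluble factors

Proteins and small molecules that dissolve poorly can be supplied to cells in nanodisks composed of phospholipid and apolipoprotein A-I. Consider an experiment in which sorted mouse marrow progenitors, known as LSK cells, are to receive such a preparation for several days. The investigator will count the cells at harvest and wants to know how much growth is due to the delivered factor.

A buffer baseline is insufficient, because empty disk preparations increase both total cells and absolute LSK numbers in six-day cultures. They cause no measurable β-catenin rise at 24 hours, so an early signaling assay makes them look misleadingly inert.

Prepare empty disks in parallel from the same materials, and keep empty-disk, buffer and loaded-disk wells for the whole culture period. Take both counts from each group. The difference between empty disks and buffer reveals the carrier's activity. Measure the factor's contribution as the difference between loaded and empty disks.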